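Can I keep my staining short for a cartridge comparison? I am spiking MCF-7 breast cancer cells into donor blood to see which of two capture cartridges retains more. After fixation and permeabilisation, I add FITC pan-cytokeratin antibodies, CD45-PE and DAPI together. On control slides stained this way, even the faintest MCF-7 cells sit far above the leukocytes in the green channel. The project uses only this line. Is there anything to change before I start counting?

Keep your one-step stain and count the nucleated, cytokeratin-positive, CD45-negative cells. Directly labelled cocktails undercount when cells contain so little cytokeratin that the bound dye fails to clear background, however many isoforms are covered. Such cells need unlabelled primaries and a bright, subclass-specific secondary, with a CD45 antibody of another subclass. Your faintest cells already stand well clear of the leukocytes, and you are using no other line, so amplification should make little difference. Calculate percentage recovery as 100 × detected / spiked, and compare the cartridges across replicates.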